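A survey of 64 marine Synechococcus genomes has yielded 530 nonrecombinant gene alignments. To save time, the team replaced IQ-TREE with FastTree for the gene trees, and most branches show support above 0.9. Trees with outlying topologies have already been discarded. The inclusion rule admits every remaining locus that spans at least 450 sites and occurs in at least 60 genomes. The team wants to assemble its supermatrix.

Trace each input to its source. Sequencing, gene finding and alignment determine a locus's length L and genome count N. Support values arise afterwards, during tree inference, and FastTree's tend to exceed IQ-TREE's considerably. That difference would weaken a rule containing a mean-support threshold borrowed from IQ-TREE.

This rule, however, is L ≥ 450 and N ≥ 60. Neither term depends on support, so raising every support value would leave the selection unchanged. It follows that nothing needs recalibrating. Apply the two conditions and concatenate the qualifying alignments.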